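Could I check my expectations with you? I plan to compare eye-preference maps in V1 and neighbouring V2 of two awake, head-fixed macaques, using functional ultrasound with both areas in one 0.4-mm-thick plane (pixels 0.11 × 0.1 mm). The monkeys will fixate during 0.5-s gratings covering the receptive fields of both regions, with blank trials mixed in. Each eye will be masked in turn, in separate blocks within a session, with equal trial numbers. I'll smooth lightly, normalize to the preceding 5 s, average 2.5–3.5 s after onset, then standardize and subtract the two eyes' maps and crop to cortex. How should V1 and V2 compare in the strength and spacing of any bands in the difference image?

Functional ultrasound follows blood volume in small vessels, so your subtraction will reveal places where neighbouring patches of tissue prefer different eyes. Macaque V1 has such columns, roughly 0.4–0.5 mm wide, which gives you four or five pixels across each. Vascular spread and slice thickness will soften them, especially where they cross the plane obliquely. V2 neurons are mostly binocular and lack comparable segregation by eye.

I did wonder whether differences between blocks could produce stripes. However, your trial baselines remove slow drift, standardizing removes overall gain changes, and averaging shrinks random fluctuations. What remains might mark the odd vessel, but it has no reason to repeat at column spacing in V1 while sparing V2, which is recorded in the very same frames.

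So I would expect clear alternating bands in V1, strongest around the middle layers, with a full left-right cycle of roughly 1 mm, or wider where cut obliquely. V2 should respond well to either eye and largely cancel, leaving weak, irregular differences with no consistent spacing.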